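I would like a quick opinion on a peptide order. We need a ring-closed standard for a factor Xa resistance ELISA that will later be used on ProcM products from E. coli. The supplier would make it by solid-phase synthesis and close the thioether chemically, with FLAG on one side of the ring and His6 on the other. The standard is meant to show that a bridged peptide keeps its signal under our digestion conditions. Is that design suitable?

Most people would order the FLAG/His6 peptide as drawn, and that is right here. FLAG is a problem when ProcM has to modify a reporter carrying it, which is why your E. coli constructs should use HA. Your standard's ring is closed chemically, so no synthetase ever encounters its tags.

Order it with FLAG, along with a linear counterpart. Capture both by His6, detect FLAG, and calculate 100 times the digested signal over the mock-digested signal. Adopt digestion conditions that erase the linear peptide's signal while preserving the standard's.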